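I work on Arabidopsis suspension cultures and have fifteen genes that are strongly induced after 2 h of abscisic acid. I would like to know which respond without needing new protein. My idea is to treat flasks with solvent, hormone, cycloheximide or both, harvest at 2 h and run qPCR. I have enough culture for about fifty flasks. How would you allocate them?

Spend your spare flasks on earlier harvests. With translation blocked, RNA can keep building until an initially weakened response looks normal. That can happen even with tight replicates and little response to cycloheximide alone.

First, withdraw samples from hormone-treated and solvent flasks at 0.5, 1, 2 and 4 h to see when each gene starts rising. Then run your four treatments in triplicate, sampling at those onsets and afterward. Try 20 μM cycloheximide 10 minutes before the hormone, match the exposure in its control, and confirm that it stops translation in your cells.

At every significantly induced time, calculate inhibition from linear quantities as 1 − (both − solvent)/(hormone − solvent). Repeat with (both − cycloheximide) on top, marking genes whose class shifts.

By convention, a gene that stays below 20% from its first rise is immediate early. One inhibited by 20–80% early is probably second phase, even if it recovers completely. One above 80%, with no drug-only effect, is clearly second phase.

The evidence for such recovery comes from one mammalian cell type and stimulus, so plot your four treatments over time to see whether it occurs here.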